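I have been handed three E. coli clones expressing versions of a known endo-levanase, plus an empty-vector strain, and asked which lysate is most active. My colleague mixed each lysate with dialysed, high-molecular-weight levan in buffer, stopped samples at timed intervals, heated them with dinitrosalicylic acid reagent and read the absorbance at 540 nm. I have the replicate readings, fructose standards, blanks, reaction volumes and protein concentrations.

Before I calculate anything, I should ask whether more digestion means more signal. That can fail when levanase is judged by the look of unstained levan agar, where partial digestion may increase cloudiness and an active clone may never clear its surroundings. These readings, however, come from a colour reaction with reducing ends. Each hydrolysed bond creates another reducing end, and nobody is scoring the transparency of a gel. The ordinary initial-rate analysis is right.

1. I will plot the blank-corrected fructose standards against concentration and fit the linear range. Any sample outside that range will need to be assayed again at a suitable dilution.
2. I will correct each time series for its zero-time reading, which accounts for reducing material already in the lysate and substrate. I will also check that levan without lysate stays steady.
3. I will convert the absorbances to micromoles of fructose equivalents in the whole reaction, allowing for dilution and reaction volume.
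4. I will plot those amounts against minutes and fit the early straight portion. If a curve bends from the outset, I will ask for a repeat with less lysate.
5. I will divide each slope by the milligrams of lysate protein in that reaction. This gives specific activity in µmol per minute per milligram, from which I will subtract any empty-vector activity.
6. I will rank the lysates by their mean values and show the spread among replicates, without claiming an order where the differences are too small to resolve.

My report will say that these values describe total lysate protein, so a higher figure could reflect better expression as well as a better enzyme. The cleavage mode is already known, and the question concerns rate, so the data in hand are enough to go ahead.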